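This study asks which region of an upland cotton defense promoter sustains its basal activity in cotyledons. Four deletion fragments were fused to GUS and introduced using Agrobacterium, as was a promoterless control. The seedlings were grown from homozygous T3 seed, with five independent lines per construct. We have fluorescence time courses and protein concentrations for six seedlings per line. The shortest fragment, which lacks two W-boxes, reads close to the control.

Compare constructs using the independent line as the unit of replication, because insertion site and copy number can shift expression considerably. Calculate each seedling's activity as 4-MU per minute per milligram of protein, average within lines, and subtract the promoterless mean. Analyze line means by Welch's ANOVA, followed by Games-Howell comparisons with confidence intervals.

A low reading would need more scrutiny in cotyledons assayed days after inoculation. There, signal depends on delivery, and LBA4404 can provide roughly ten times as much as GV3101. Because LBA4404 and Silwet L-77 also stimulate wound-responsive genes, a W-box comparison would call for EHA105 with 0.01% Tween 20.

Our T3 seedlings inherited their reporters and were never inoculated. Every cell carries the construct, and no recent infection is driving the promoter. We will therefore analyze the existing measurements without a strain comparison or a gentler repeat.

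If the shortest fragment is consistently lower across lines, we will conclude that the deleted region supports basal activity. Attributing that effect to the W-boxes themselves will require targeted mutations.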